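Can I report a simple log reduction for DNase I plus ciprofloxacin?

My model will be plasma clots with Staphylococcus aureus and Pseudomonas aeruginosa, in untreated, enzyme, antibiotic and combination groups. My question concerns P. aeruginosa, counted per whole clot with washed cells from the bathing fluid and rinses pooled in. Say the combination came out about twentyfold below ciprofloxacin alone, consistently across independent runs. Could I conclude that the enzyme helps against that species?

Best answer: Compare the combination directly with ciprofloxacin alone. A clear drop in that total would show a benefit against P. aeruginosa.

This comparison gets people into trouble when counts with the enzyme are the same or higher. DNase I raises S. aureus counts in these clots, probably because it separates clustered cells that would otherwise produce a single colony between them. Anyone about to reject the enzyme over such a result needs to check first that the plated suspensions are equally dispersed.

Your supposed result goes the other way. P. aeruginosa microcolonies also come apart under DNase I, but dividing a clump cannot give you fewer colonies. Nor could the missing bacteria simply have floated off the clot, because you are collecting the fluid and rinses.

You can therefore follow the ordinary procedure.

1. Save the bathing fluid and every rinse from each clot, and homogenize the clot the same way in all groups.
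2. Wash the recovered cells free of ciprofloxacin so that it doesn't keep acting on the agar. Pool them and record the volume.
3. Plate serial dilutions on agar selective for P. aeruginosa.
4. Calculate each total as colonies × dilution factor × pooled volume ÷ volume plated. Leave it per whole clot, as you intended.
5. Within each independent run, subtract the combination's mean log10 total from that for ciprofloxacin alone. Average those differences and give a confidence interval.
6. Show the untreated and enzyme groups alongside, so readers can see what each agent does separately.

A twentyfold drop is about 1.3 log10, and you need no additional dispersal experiment to interpret its direction. If that is what you get, report that adding DNase I improved on ciprofloxacin against P. aeruginosa, lowering recoverable counts by about 1.3 log10 per clot.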